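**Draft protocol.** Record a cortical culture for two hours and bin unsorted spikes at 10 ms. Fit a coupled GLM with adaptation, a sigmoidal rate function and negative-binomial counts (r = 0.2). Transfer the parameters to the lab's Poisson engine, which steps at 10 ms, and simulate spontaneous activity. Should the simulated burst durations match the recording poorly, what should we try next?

**Comments.** Most readers would suspect a time-step mismatch, but both stages use 10 ms.

What does differ is the distribution of the draws circulating through the feedback loop. A loop that sustains itself near maximum output may need a chance lull to stop, so narrowing that distribution can trap it there.

In this fit, the lulls are consecutive empty bins. At a mean count of 1, the fitted distribution gives 70% zeros and the engine gives 37%. Durations should err on the long side, inviting you to strengthen adaptation that may be correctly fitted.

Negative-binomial noise appears to serve mainly as the way out of a burst. Removing it leaves bursts plentiful but drawn out, so proceed as follows.

1. Keep the fitted parameters. Refitting under Poisson makes bursts very scarce, apparently because the new couplings cannot sustain them.
2. For each electrode and bin, independently draw g from Gamma(shape 0.2, scale 5), and give the engine gλ as its mean.
3. Run freely, and compare durations, sizes, intervals and electrode order with the data.
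4. If the engine cannot accept this, simulate both samplers elsewhere and report the measured differences.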